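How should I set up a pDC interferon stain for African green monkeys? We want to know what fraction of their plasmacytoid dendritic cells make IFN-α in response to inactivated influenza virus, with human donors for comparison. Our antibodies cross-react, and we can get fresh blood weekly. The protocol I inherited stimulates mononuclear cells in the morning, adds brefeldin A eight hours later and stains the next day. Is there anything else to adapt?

Yes, check when the brefeldin A goes in. You can stain only cytokine that remains inside the cell, so a pDC that finishes secreting before hour eight looks negative. With inactivated SIV, induction is strong by two hours and fades sooner in sooty mangabeys than in rhesus macaques. Your two species could differ in duration too.

Start with 10 µg/mL at two hours and harvest at 18 hours. Because your species and virus are different, confirm that choice in a pilot:

1. Measure IFN-α mRNA at 2, 4, 8 and 18 hours without brefeldin A. Divide reference-normalized expression in stimulated cells by that in unstimulated cells to get fold induction.
2. On the same draw, compare staining after blocks at 2, 4 and 8 hours, with unstimulated controls.
3. Use one block time for both species, chosen to catch the shorter response.

A slower stimulus may need a later block, and I wouldn't go below two hours without validating it. Also, culture monkey and human blood equally promptly. A few hours' wait may weaken mangabey pDCs considerably, though the evidence is thin and may not extend to your animals.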